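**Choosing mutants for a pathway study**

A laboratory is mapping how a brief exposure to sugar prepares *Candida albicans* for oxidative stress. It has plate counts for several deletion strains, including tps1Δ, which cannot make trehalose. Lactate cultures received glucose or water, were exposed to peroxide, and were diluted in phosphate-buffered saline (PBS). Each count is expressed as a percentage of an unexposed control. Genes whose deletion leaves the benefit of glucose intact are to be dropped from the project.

A plate count records only cells that survived both the treatment and the journey to the plate. For tps1Δ cells, 20 minutes in PBS can be lethal, apparently through hypoosmotic shock. Percentages do not necessarily remove this loss:

Observed survival = actual survival × (dilution recovery of exposed cells / dilution recovery of unexposed cells).

If glucose shifts the bracketed term, an unprotected mutant can look protected, and a necessary gene is discarded.

Before shortening the list, hold each strain in PBS, growth medium and 1 M sorbitol for 20 minutes, or the longest handling time. Plate, and divide each count by the medium count. Include glucose-treated and peroxide-treated samples. Wherever PBS lowers recovery, repeat the assay and its controls in sorbitol, provided that sorbitol performs well. Use marker-matched prototrophs, lower the dose for sensitive mutants, and compare pretreatments at one dose within each strain.

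Under such conditions, expect glucose to give tps1Δ no protection. How much of that difference is due to the diluent alone is unknown, and no general correction factor exists. *TPS1* therefore stays on the list until it has been retested.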